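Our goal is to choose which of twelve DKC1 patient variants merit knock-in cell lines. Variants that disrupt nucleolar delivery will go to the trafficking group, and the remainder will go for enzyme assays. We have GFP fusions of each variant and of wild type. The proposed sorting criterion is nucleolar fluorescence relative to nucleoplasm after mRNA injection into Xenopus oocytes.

Sorting will use embryos instead, injected at the one-cell stage and imaged after gastrulation. In oocytes even normal dyskerin fails to accumulate detectably, so every variant could be misassigned to trafficking. Nucleoli there are already complete, and their dyskerin sites probably turn over slowly. Nop10 also fails, while Gar1 and Nhp2 succeed and would give false reassurance as controls.

Each variant's background-corrected ratio will be compared with wild type in sibling embryos. Dyskerin's embryonic accumulation rests on little evidence, so assignments will wait until our wild-type ratio clearly exceeds one.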